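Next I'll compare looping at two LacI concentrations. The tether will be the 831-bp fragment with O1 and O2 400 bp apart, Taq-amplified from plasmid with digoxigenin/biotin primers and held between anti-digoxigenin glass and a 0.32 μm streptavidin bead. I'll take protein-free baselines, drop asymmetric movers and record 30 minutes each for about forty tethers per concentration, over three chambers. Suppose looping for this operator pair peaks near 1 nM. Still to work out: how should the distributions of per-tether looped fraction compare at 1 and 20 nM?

Let's start with LacI, which both closes loops and blocks them. At 20 nM, the two operators usually carry separate tetramers and cannot be bridged. With a peak near 1 nM, simple binding equilibrium predicts roughly fivefold lower looping odds at 20 nM, so an illustrative mean of 0.5 would fall to about 0.17.

Taq copies our DNA but also mutates it. At roughly one error per 10,000 to 100,000 bases per doubling, with 25 doublings and 40 operator bases, about 1 to 10% of molecules would carry an operator change, not all of them damaging. That could give a few outliers among forty tethers, but it cannot broaden the whole population, and both concentrations share the preparation.

The biotin and digoxigenin labels lie outside the loop, and their single-strand attachments swivel, so we trap no supercoiling. The bead and glass exert a slight entropic tension common to both conditions. They can also stick, mimicking a loop, or adsorb LacI. Baselines and the symmetry filter remove most stuck or doubly tethered beads, and with passivated glass, later sticking should be occasional and usually shows as a deeper drop in motion. Modest protein loss matters little near a broad maximum.

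The recording window matters more. Looped and unlooped spells can last many minutes, so 30 minutes may capture only a few cycles. With five-minute spells, identical molecules would scatter by roughly ±0.2 around a mean of 0.5, and slower switching would spread them further.

We should therefore expect a broad distribution at 1 nM, potentially spanning nearly zero to one, with the higher mean. At 20 nM it should pile up near zero, with a tail of tethers that caught long loops. The distributions will overlap, so we should keep the well-behaved non-loopers and compare whole populations without reading the spread as evidence of faulty DNA.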